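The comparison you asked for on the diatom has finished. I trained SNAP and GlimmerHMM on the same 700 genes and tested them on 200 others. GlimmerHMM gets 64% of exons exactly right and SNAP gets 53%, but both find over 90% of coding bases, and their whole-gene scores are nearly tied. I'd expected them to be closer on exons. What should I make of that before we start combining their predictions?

Most likely both programs find the same genes, but SNAP misplaces more exon boundaries. A splice site that's a few bases out fails the whole exon while barely affecting coding coverage. The whole-gene tie is plausible because many diatom genes have only one or two exons, so SNAP's extra errors may sit in intron-rich genes that both get wrong somewhere.

Split the test exons into single, initial, internal and terminal, then score each as exact, overlapping or missed. That and a quick retraining should separate these causes:

1. SNAP's splice or intron models are weaker. Look for shifted internal boundaries or short introns read through as coding. Your 700 genes may supply only several hundred introns, so add transcript-supported multi-exon genes and retrain.

2. The flanks around your training genes don't suit SNAP. Long flanks can cost it several exon points while barely moving its whole-gene score or GlimmerHMM's exon score. Your diatom may differ, so export the same 700 genes with 250, 500 and 1,000 bases either side, shifting exon coordinates to match. Retrain both programs on each export and pick each program's best length before setting weights.

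3. SNAP picks the wrong starts or drops short first exons. The deficit will be concentrated in initial exons, and protein and transcript alignments are the best remedy.

4. A few genes account for the gap. With perhaps 400 test exons, 11 points is only about 45 exons. Bootstrap the difference by gene, and treat the programs as equal if the interval comfortably spans zero.

5. GlimmerHMM simply predicts more exons. Check precision, since higher sensitivity bought with false exons doesn't deserve extra weight.

Score both with the same script and stop codon convention, and view about 20 disagreements in a browser.

None of this should stop you combining them. I'd use EVidenceModeler, starting with GlimmerHMM at 2 (1 if retraining closes the gap), SNAP at 1, protein alignments at 5 and transcript assemblies, if you have them, at 10. With only two predictors the heavier one tends to win disputes, so that evidence, or AUGUSTUS as a third predictor, matters more than the exact weights.

Count the genes that only SNAP gets right, since that shows how much it can add. Tune flanks and weights on 100 test genes and keep the other 100 for the final comparison. If the combination doesn't beat your best single predictor there, use that predictor alone.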